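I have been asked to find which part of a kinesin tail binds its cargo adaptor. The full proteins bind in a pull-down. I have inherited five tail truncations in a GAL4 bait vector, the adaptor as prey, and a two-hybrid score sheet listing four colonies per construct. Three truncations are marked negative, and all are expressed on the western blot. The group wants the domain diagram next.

Four colonies per negative is what catches my eye. Genuine binders can activate reporters in only 5–20% of co-transformants, and at 5% four picks all fail with probability 0.95^4, about 80%. Nobody knows how common this is, so I'll measure the intact tail's fraction first. Then I'll patch 50–100 colonies separately per truncation on reporter medium, with equally many from both empty-vector controls, and record the fraction responding. Pooling would hide it. An excess over controls that recurs after retransformation counts as an interaction, even if most patches stay blank.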